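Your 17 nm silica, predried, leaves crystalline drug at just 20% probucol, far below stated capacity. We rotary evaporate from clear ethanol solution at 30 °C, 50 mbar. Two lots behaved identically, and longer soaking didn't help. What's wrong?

Most likely your evaporation is too cold, and the probucol is crystallizing outside the pores. At 50 mbar ethanol boils below 20 °C, so the slurry cools and concentrates quickly, and can saturate while much of the liquid is still outside the particles. Ethanol also competes for the silica surface, which probucol's hindered phenols bind only weakly. Soaking therefore achieves little.

First repeat the 20% batch at atmospheric pressure, vented, with the bath hot enough to boil the ethanol (78 °C). Once no liquid is visible, dry below 10 mbar for 30 minutes and check residual solvent. Hot solvent should keep the drug dissolved while it enters the pores. A hotter bath under vacuum won't do this, because pressure sets the boiling temperature. The benefit isn't certain for probucol, so compare diffraction and release with your present powder, and check for oxidation. If it degrades, use nitrogen or the highest temperature it tolerates.

If crystals remain, I'd switch to incipient wetness with dichloromethane. Start near 100 mg/mL, confirm the solution is clear, and add it dropwise with mixing, using no more than about 80% of the pore volume per addition. Dry between additions, then overnight under vacuum at 40 °C. A 20% load needs 250 mg of drug per gram of silica.

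Run DSC on your present powder alongside the starting drug to distinguish the possibilities:

- A sharp melt near 126 °C, or near 116 °C for the other polymorph, indicates external crystals and supports changing the loading method. A film on the flask wall points the same way.
- A broad, clearly depressed melt with broadened diffraction peaks suggests crystals inside the pores, which 17 nm may be wide enough to permit. If they survive hot evaporation, a 6 to 8 nm grade is the better fix.
- If a sharp melt persists after both methods, you may be exceeding what this surface can stabilize. Pore volume capacity overstates that amount, so compare 10, 15 and 20% loads, or use a grade with more surface area.

If you must keep ethanol, you can also use the portionwise method with warm solution. Melt loading briefly at about 135 °C under nitrogen is a fallback, provided you check purity afterward.

Recheck any successful batch after two and four weeks, since amorphous probucol can crystallize on storage.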